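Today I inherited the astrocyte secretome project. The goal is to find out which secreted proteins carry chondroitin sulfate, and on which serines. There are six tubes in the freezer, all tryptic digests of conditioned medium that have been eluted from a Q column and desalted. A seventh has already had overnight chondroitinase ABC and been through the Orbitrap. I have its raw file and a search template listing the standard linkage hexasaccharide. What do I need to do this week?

First I will treat the six tubes with benzonase for two hours at 37 °C in magnesium-containing buffer, then heat-inactivate and ultrafilter before adding chondroitinase. The Q column will have collected nucleic acids too, and they can inhibit the lyase enough to leave mostly octasaccharides by morning. That means the template could overlook sites in the seventh sample, so I will search it with zero to four extra disaccharides, at 379.1115 Da each. I can't predict the effect in astrocytes, so I'll keep one aliquot nuclease-free for comparison.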